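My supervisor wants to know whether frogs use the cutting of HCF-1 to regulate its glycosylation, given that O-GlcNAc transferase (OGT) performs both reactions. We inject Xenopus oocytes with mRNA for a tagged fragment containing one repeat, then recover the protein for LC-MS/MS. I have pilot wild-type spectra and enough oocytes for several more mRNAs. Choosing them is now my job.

What would an uncleavable fragment actually tell me? If I alter only the glutamate at the cut, OGT can still settle on the repeat. With the human protein it then binds harder, and nearby glycosylation drops, probably because the enzyme is sequestered. However gentle the substitution, fewer sugars would not prove regulation by cleavage. A repeat that cannot hold OGT avoids this problem.

First, I will locate the frog equivalents of repeat threonines 17, 19, 21 and 22 and encode alanine at all four, with glutamate 10 untouched. My conclusion will rest on this docking mutant, backed by an mRNA lacking the entire repeat. An aspartate substitution at the cut will be there just to probe trapping.

Second, I will inspect the pilot spectra for upstream coverage before ordering templates. Any lysines needed for usable peptides go into the whole set, once I know they leave processing and overall sugar levels alone.

Third, I will check by immunoblot that each mutant resists cleavage. Binding assays will contain UDP-GlcNAc, since the extra affinity is masked with UDP or plain buffer. I will include the upstream region by itself, because this design needs it to attract OGT without the repeat.

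Fourth, I will digest uncut and cut wild-type bands separately, beside the mutants. For the same upstream peptide, each glycoform's share equals its signal divided by the sum of all modified and unmodified signals.

Finally, I will compare those shares. If only the aspartate mutant falls, I blame the substitution. If the docking mutant and deletion both change, I cannot yet separate cleavage from recruitment. If they match both wild-type bands, cutting does little to this peptide.

The human evidence is slim and may not carry over, so I will repeat this with oocytes from different females and confine my claim to the fragment.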